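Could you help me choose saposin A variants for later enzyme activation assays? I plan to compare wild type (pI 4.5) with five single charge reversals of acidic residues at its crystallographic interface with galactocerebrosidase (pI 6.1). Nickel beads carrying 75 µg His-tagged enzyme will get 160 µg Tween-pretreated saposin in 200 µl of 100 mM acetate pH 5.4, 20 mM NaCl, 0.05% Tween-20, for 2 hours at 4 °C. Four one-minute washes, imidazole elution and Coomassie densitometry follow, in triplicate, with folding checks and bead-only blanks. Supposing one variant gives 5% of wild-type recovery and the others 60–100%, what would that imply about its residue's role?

The Coomassie band measures saposin retained through washing, so it responds to both affinity and dissociation rate. Roughly 1 nmol of enzyme could hold about 9 µg of saposin at equal stoichiometry. Five per cent would therefore be under 0.5 µg, a faint band whose exact value is uncertain but whose difference from wild type is clear. Blanks account for bead binding, and the enzyme band reveals unequal capture.

Overall charge could also reduce recovery. At pH 5.4 the proteins carry opposite net charges, and low salt favours their attraction. However, all five reversals shift saposin's charge by about the same two units. If no position mattered specifically, all five should fall similarly. Four retaining 60–100% shows that net charge cannot plausibly explain a twentyfold loss.

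Misfolding could mimic a lost contact, but the folding checks address this. Altered detergent-dependent opening is possible, though less likely than direct disruption for an exposed residue already seen facing the enzyme.

The result would identify a position-specific determinant of binding, most likely an important electrostatic contact. Because reversal also introduces repulsion, it would not measure the native salt bridge's strength. That variant is the best binding-defective candidate for activation assays, alongside wild type and a well-binding variant as a charge-matched control.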